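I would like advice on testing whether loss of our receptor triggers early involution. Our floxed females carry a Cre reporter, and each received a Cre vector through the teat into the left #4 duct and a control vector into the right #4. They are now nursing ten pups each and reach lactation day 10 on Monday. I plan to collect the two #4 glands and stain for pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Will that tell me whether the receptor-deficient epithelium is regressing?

Your deletion was made inside one #4 gland, and your question concerns that epithelium, so the collection you propose is right. Thoracic glands become necessary when a change affects the whole dam and you are explaining poor pup growth, because #3 can regress while #4 markers stay normal. Here #3 received no Cre and cannot report on receptor loss.

Go ahead with the two injected glands. Confirm beforehand that both teats are being suckled, since a gland that is abandoned or blocked after injection will involute regardless of genotype. Weigh the glands, fix them identically and stain them in one batch.

Use the reporter to locate recombined epithelium, and confirm that it has lost the receptor. Score alveolar abundance, nuclei per area and your four markers. Fewer alveoli together with more pSTAT3, more cleaved caspase-3 and less pSTAT5 would indicate involution. Compare left with right in a paired analysis, using each dam as one replicate, and state your conclusion for the targeted #4 gland.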